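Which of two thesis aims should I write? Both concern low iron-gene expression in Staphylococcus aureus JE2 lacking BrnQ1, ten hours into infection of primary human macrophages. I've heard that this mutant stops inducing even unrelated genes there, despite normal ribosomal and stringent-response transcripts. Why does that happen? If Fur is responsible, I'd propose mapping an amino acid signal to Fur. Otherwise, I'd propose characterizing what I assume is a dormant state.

The cause is known as far as amino acid shortage, which leaves the cells broadly unable to induce genes. Fur repression does not account for the low iron-gene expression, since isdB stays low when Fur is removed. Restoring the transporter or supplying branched-chain amino acids from before infection improves expression and growth, but neither shows a dedicated signal.

Whether most silent cells are dormant or dying remains unsettled. A few percent persist for weeks and can regrow, but expect culturable numbers to drop by over 90% within a day.

Choose the second aim, and word it as "Determine the fate of unresponsive intracellular bacteria." Begin with an unrelated inducible reporter, verified in culture in both mutant and parent. Induce separate infected wells at one and ten hours, include vehicle controls, and score the fraction of all bacteria that respond. Loss of the early response in the mutant alone identifies the general defect that those normal transcripts miss. Then build the aim around pairing that readout with colony counts from parallel wells.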